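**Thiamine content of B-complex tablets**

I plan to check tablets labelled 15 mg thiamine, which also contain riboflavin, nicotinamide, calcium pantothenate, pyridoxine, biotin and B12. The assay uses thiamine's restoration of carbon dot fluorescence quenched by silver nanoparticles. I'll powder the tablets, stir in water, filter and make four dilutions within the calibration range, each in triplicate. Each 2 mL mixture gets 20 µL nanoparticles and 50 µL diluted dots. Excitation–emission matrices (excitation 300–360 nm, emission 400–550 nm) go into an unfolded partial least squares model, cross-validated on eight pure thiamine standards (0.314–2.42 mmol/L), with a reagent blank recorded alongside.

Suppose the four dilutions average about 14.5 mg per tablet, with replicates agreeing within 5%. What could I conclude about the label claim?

Your model has only seen thiamine, so the question is what else the water extracts and the filter passes. Riboflavin matters most, because it absorbs across your excitation range and emits near 525 nm. Pyridoxine also absorbs there, and its emission spills past 400 nm. Unfolded PLS trained on pure standards can turn either signal into apparent thiamine, and neither the blank nor cross-validation would reveal it.

This is unlikely to be small. If a tablet contains even 2 mg riboflavin, your mixtures would hold roughly 40–300 µmol/L, solubility permitting. That would fluoresce strongly and give an absorbance of roughly 0.3–2 in a 1 cm cell, substantially shading the dots. Added emission and inner filtering could bias the prediction in either direction, with no reason to cancel. Triplicates would share that bias, and dilution leaves the ratio of interferent to thiamine unchanged.

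Calcium from the pantothenate could also aggregate the nanoparticles and alter quenching, although this is probably secondary beside millimolar cationic thiamine.

You therefore could not confirm the label claim from 14.5 mg, even though it is 97% of the stated amount. The tablets may be correct, but you would have shown only repeatability. Check the spectral residuals, the trend across dilutions and an extract without dots or nanoparticles. Then recalibrate with the other ingredients present at varied levels, or combine residual bilinearisation for the extra emission with correction for absorption. Confirm the result by HPLC, using the same thiamine salt basis as the label.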